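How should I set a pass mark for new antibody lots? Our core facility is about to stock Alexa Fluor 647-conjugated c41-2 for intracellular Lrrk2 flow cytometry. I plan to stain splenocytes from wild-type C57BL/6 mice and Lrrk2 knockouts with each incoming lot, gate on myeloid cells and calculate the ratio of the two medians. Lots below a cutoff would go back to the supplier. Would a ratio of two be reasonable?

Validate your lots on spleen cells from WT-Lrrk2 BAC mice (JAX 012466) against knockouts. Your proposed test would reject perfectly good antibody. Although c41-2 detects mouse Lrrk2, wild-type splenocytes contain too little for this conjugate to resolve, so good and bad lots alike will give a ratio near one. The BAC mice overexpress the normal mouse protein, and their spleen myeloid cells stain above background.

Start with a single pilot run on two or three wild types, two or three knockouts and BAC cells. Titrate the antibody, gating on live CD45-positive, CD11b-positive cells. For each lot thereafter, calculate:

Specific signal = BAC median − median of the same population in knockouts processed in parallel.

Run each incoming lot beside a working reference lot, and base your tolerance on how much the reference varies between repeat stains. State on the certificate that the lot detects overexpressed Lrrk2. Users who need native levels should try immunoblotting with N241/34.

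Drop the twofold wild-type cutoff, and pass lots whose specific signal in BAC cells falls within your tolerance.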